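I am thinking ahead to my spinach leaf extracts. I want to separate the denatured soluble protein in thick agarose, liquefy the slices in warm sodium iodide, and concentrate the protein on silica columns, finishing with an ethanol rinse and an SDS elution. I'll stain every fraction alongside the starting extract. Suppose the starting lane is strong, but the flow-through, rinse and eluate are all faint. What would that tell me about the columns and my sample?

My first instinct would be to blame weak binding, but unbound protein should appear in the flow-through. Three faint fractions point more towards protein that went onto the membrane and didn't come off. Total E. coli protein gives this pattern in iodide without reductant, probably for that reason, and a thiol in the dissolving buffer raises its recovery substantially. For spinach, that is a risk to check and the first remedy to try.

I would test it like this.

1. I'll divide one protein-containing gel sample into four equal parts and keep a matching input. Each volume of gel gets 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl, making 5 M and 1 M, with final agarose no higher than 0.8%.

2. One part gets no reductant. The second gets 1% DTT before melting, the third gets it after melting and cooling, and the fourth gets it only in the eluent. I need all four because I can't take it for granted that late addition does the same job.

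3. I'll load identical columns, rinse with absolute ethanol, and elute every one with 0.1% SDS in 20 mM Tris-HCl, pH 8.0.

4. I'll boil the used membranes in reducing SDS sample buffer and run those extracts, with all the other fractions, next to the input.

Extra protein from the untreated sample's membrane would confirm failed elution, although a blank extract wouldn't rule it out. If only the earliest addition helps, protection during melting matters. If both later additions do as well as the early one, timing isn't critical. If all four look alike, reductant isn't what limits me. I'll judge the small proteins separately, as their rescue is incomplete even with E. coli.

So, given that result, I'll try DTT in the dissolving buffer before touching the salt or ordering different columns.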